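A measurement that collects several contributions overstates any one of them. Growers who equate manganese lost from a nutrient solution with plant uptake can greatly overestimate it, because much goes elsewhere, possibly into precipitates. Only the share found in plant tissue is uptake.

Likewise, scoring hydration as fluid drunk minus urine treats stool water as retained. Concentrated milk drinks can increase that loss, so the error differs between the drinks compared. Replication cures neither mistake.

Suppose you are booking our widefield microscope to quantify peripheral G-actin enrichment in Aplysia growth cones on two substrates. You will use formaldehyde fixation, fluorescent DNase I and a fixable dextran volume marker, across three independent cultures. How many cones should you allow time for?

First allow for a probe that reports more than its target, since the surplus can differ between regions as it does between drinks. DNase I, like manganese, has other destinations: filament pointed ends and mitochondria. The sparse evidence puts this residual highest in the cone's organelle-rich center, so plain DNase I/dextran ratios probably understate peripheral enrichment.

Book for about 144 cones: twelve fixed first and twelve sisters extracted first, per substrate, per culture. Extract living cells for 3–5 minutes in osmotically matched stabilizing buffer containing 1% Triton X-100, 10 µM phalloidin and 10 µM taxol, then wash and fix. Image each pair of groups in one session at identical settings. Alongside each substrate's enrichment, report the fraction of DNase I signal that survives extraction in each region.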